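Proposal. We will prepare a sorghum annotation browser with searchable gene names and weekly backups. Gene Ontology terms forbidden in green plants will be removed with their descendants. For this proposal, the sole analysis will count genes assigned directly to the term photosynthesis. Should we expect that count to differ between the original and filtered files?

Review. A blanket exclusion can undercount real cases unlike those it was designed around, much as scoring only visible organoids misses progenitors that make tiny clones. This filter may well do so, because valid root cell fate terms have been filed below an ancestor forbidden in plants. A survey of development would need its vocabulary built upward from experimental plant annotations.

To change your answer, however, the deletion must reach the term being counted. Photosynthesis and its general metabolic ancestors are allowed in plants. Since you count only direct assignments, losses on other branches cannot alter the total.

Expect identical counts. Apply the filter as proposed, count each gene once, and report the number with the ontology release.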